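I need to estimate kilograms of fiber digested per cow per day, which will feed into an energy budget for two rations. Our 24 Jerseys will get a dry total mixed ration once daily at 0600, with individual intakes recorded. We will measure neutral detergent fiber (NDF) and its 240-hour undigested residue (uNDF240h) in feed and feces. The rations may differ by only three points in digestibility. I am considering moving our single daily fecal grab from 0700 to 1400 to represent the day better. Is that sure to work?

No. It is the best first choice for a single visit, but it cannot be trusted to resolve three points.

You are right to abandon 0700. With this feeding routine, fecal uNDF240h can cycle daily, and grabs taken 0–4 hours after feeding can underestimate fiber and protein digestibility. Your energy budget would inherit that error, however many cows or days you added.

Sampling about 8 hours after feeding gives values resembling a daily composite, but the evidence is limited and comes from tie-stall Holsteins fed a hay-based ration at 0800. The cycle's cause is unsettled, so feeding two hours earlier need not move the best hour with it.

Here is the plan I would use.

1. Once the cows are adapted to their rations, sample each cow every 2 hours for 72 hours, and sample the feed over the same period.
2. Pool equal portions into three 24-hour composites per cow. This saves assays, though not collection labor.
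3. Measure NDF and uNDF240h on a dry matter basis.
4. Calculate digestibility (%) = 100 × [1 − (diet uNDF240h / fecal uNDF240h) × (fecal NDF / diet NDF)], and average the days for each cow.
5. Multiply her daily NDF intake by digestibility / 100 to get kilograms digested. Report this as a marker estimate, since agreement between composites and total collection isn't established.

If you hope to use 1400 in later work, check it in four to six cows, including both rations. Stagger collections over three days to cover every 3-hour slot, and compare each cow's all-day composite with a separate pool of her 1400 samples. Keep the shortcut if the digestibility differences are small and mixed in sign. Otherwise, stay with composites or test another hour.

For this energy budget, use the around-the-clock composites.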